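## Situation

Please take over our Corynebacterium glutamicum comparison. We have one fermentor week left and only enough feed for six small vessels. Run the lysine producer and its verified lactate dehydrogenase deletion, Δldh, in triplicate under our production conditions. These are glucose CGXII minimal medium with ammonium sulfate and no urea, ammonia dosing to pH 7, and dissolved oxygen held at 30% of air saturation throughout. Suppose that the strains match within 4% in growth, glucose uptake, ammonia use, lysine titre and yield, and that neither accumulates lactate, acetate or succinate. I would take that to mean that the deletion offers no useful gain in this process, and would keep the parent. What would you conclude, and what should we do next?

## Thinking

What would go in the notebook is a difference of less than 4% in lysine titre and yield. For the deletion to improve those figures, the parent would have to lose something through lactate dehydrogenase, and the mutant would have to redirect it into lysine. Could that benefit exist in this process while the measurements stay equal?

I know that this organism makes lactate mainly when oxygen runs short. Holding dissolved oxygen at 30% probably leaves the enzyme little to do, so my first thought is that the comparison never challenges it. But these are the stated production conditions. Starving the vessels of oxygen might reveal a phenotype, yet it would answer a question about another process. A poorly mixed large tank could differ, but no such tank is part of the claim.

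Next, the parent might make lactate and consume it again, leaving none to accumulate. That is possible, so I would not claim zero flux through the enzyme. However, any cost that mattered should appear in growth, glucose uptake or yield, and those match. The mutant might instead divert pyruvate to another waste product, but acetate and succinate are absent, and an unmeasured product would still leave the lysine gain at nothing.

Could the controller be hiding a difference? Ammonia serves as both base and nitrogen source, so an acid-producing strain would receive more nitrogen while showing the same pH. Here ammonia use matches too, and there is no urea to release ammonia outside that accounting. A failed deletion would also give identical strains, but this one is verified.

The remaining limit is precision. Three vessels per strain cannot exclude a gain of a few percent, though nothing in the supposed results points toward one, and no lactate loss is waiting to be recovered.

I would spend the week on the six vessels exactly as proposed. If they come out as described, I would conclude with good confidence that the deletion offers no useful gain in this process, keep the parent and close the comparison.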